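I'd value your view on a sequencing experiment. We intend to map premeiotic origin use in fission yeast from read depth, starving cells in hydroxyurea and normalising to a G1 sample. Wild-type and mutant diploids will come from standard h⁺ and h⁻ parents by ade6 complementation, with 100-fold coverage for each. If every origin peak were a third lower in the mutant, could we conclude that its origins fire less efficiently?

Peak height combines two things: how many cells enter the process, and what each does once there. Your strain selection doesn't control the first. Inactive members of any pooled sample dilute all its signals together, which is just how a global defect would appear.

Diploids of this kind include cells expressing only one mating type, as well as cells that mate, probably because mat1 remains able to switch. Those left at 2C would contribute flat coverage. The problem is known from cytometry, and I suspect it would flatten sequencing peaks too. You could then be reporting weak origins when the mutant culture merely held fewer meiotic cells.

Before drawing that conclusion, remake both diploids from mat1-P and mat1-M parents carrying H1Δ17, which prevents switching. Link a different antibiotic marker to each allele, put your mutation in both parents of the mutant, and start from fresh colonies selected on both drugs. Include map3 and mam1 fluorescent reporters, and check that starved cells turn on both. Follow a portion without hydroxyurea by cytometry, since entry times may still differ. Lower peaks would support your interpretation if they persist in these double-selected strains with comparable entry into S phase.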